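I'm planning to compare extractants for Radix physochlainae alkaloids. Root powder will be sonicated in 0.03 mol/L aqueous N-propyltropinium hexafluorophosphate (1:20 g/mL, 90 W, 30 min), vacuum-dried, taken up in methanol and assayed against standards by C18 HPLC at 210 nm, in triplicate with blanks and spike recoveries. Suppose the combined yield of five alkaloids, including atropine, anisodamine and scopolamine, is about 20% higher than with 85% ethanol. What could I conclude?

Assay by C18 HPLC at 210 nm relies on resolved peaks and a similar response in samples and standards. Ethanol evaporates before analysis, whereas the ionic liquid remains, at roughly 0.2 g per gram of root, and can pass into the methanol. Hexafluorophosphate can shift the retention of protonated alkaloids, and water may extract different UV-absorbing material from the root. To create the gain, however, interference would have to add a fifth to the combined signal. The saturated tropinium cation and its anion absorb little at this wavelength, and blanks and spike recoveries would expose reagent peaks or a response bias that large. A co-eluting root constituent could escape those checks, but is an unlikely explanation if peaks are clean and the gain is shared among several alkaloids.

Racemization also deserves consideration, because tropic acid esters have a labile stereocentre. It is promoted mainly by alkali and sustained heat, so little is expected from 30 minutes in a dilute, essentially neutral salt solution. Even complete racemization would leave this total unchanged, since enantiomers co-elute on ordinary C18 and absorb identically. Atropine is itself racemic hyoscyamine.

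With satisfactory blanks and recoveries, the reasonable conclusion is that the aqueous ionic liquid extracts about 20% more of these five alkaloids than 85% ethanol under the conditions tested. That is plausible because water swells the powder and readily dissolves the native alkaloid salts. Crediting the gain specifically to the ionic liquid would require a water-only comparison, and the assay makes no claim about enantiomeric composition.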